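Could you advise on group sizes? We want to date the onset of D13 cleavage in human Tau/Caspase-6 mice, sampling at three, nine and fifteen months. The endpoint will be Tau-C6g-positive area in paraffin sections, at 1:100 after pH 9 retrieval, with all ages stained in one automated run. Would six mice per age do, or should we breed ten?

Batch variation often troubles a time course, but your single run takes care of it.

Your numbers do assume that stained area measures one particular molecule. Replication reduces scatter, whereas off-target binding recurs in every animal and never averages away. Used this way, Tau-C6g labels something unidentified even in mouse brain without its epitope. Such staining can't establish cleavage, and you might date the onset to three months in mice that never cut Tau at all.

Before breeding either number, pilot a denaturing blot on frozen brain from a few of your oldest mice. Use Caspase-6-digested recombinant human Tau as the standard, and look for a Tau-sized band missing from both wild-type brain and undigested Tau. If you find one, calculate group sizes from its variation between animals. If you don't, postpone the time course. The antibody can overlook cleaved brain Tau on blots, so a blank at any age can't be read as "before onset".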